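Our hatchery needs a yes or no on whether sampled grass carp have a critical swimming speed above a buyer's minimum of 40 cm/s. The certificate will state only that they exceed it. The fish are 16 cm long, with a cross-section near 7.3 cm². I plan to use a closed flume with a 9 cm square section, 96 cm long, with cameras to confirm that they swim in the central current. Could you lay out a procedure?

Your flume will do. The fish take up 7.3 / 81, or about 9%, of the section. That would matter if you were reporting how fast they can swim, because grass carp of this size reach a critical speed nearly a quarter lower at 9% than at 2%, and the standard correction removes little of the difference. But your certificate says only that they exceed a minimum. The tight section works against them, so a fish that passes while swimming in the main current has passed conservatively.

1. Agree with the buyer on sample size, temperature, speed increment, step duration and the proportion that must pass.
2. Straighten the flow and calibrate water speed where the fish will swim. Measure near the walls too, so you know where any slow water lies.
3. Draw fish at random from the batch, give them the same fasting period, and record their dimensions.
4. Place one fish in the section and let it settle in a gentle current. Keep the temperature steady and the water well oxygenated.
5. Raise the speed on the agreed schedule. Once the fish completes a full step above 40 cm/s, it has passed and you can stop.
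6. If it tires first, calculate critical speed as U + (t / T) × ΔU. Here U is the last completed speed, t is the time swum in the unfinished step, T is the step duration and ΔU is the increment. Compare that value with 40 cm/s.
7. Review the video, and count a pass only if the fish stayed out of the slow water along the walls.
8. Record any other fish as not having demonstrated the minimum in this test.

If the agreed proportion passes, certify that the batch meets the requirement. Go ahead with the 9 cm section.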